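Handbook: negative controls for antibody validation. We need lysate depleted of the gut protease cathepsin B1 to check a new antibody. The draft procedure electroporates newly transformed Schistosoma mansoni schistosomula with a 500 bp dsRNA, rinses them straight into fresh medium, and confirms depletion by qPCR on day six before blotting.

The immediate rinse removes the dsRNA that would do most of the silencing.

1. Omit the pulse and rinse. Together they give only 0–15% knockdown of gut transcripts and about 50% of tegument transcripts.
2. Leave the larvae in 30 µg/ml dsRNA for six days. Soaking alone typically exceeds 75% for both, probably because the gut starts ingesting almost immediately.
3. Before blotting, compare soaked worms with pulsed, rinsed worms by qPCR, each against an irrelevant-dsRNA control. Results differ between laboratories, and an undepleted lysate could condemn a good antibody.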